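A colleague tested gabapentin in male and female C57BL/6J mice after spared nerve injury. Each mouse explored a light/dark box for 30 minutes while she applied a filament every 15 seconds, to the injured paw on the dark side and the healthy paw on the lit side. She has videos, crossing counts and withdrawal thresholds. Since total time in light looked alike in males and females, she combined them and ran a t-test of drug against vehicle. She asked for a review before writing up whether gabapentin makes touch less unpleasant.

First confirm that vehicle mice of each sex moved toward the light as the session went on. One protocol can produce avoidance in males and none in females, and similar totals can hide this because they mix starting preference with learning. Where controls do not avoid, gabapentin has nothing measurable to reduce. Averaging in an equally large sex with no effect halves the estimate.

The analysis should be redone as follows.

1. Compute each mouse's percent time in light in six five-minute bins, and plot individuals by sex and treatment. Avoid cumulative percentages, which are strongly autocorrelated.
2. Define each mouse's shift as its last bin minus its first.
3. Fit a repeated-measures mixed model with treatment, sex, bin and their interactions. A sex-by-bin interaction argues against pooling, but small groups can easily miss one.
4. Judge each sex on its own vehicle mice. They should prefer the dark overall yet move increasingly into the light. Inspect the mean shift, its confidence interval and how many animals rise.
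5. If a sex fails, show its data and call its drug result inconclusive. Pool only if both pass and behave similarly.
6. In a passing sex, estimate the gabapentin-minus-vehicle difference in shift with a confidence interval. A significant rise in controls alone does not establish a difference.
7. Examine crossings for sedation, remembering that they can track time in light. Report thresholds too, since females may show sensory relief where avoidance fails, and reduced avoidance may itself reflect sensory analgesia.

Evidence for failure in females is thin and the cause is unknown, so it gives no grounds for dropping them or inferring less pain. Before another cohort, pilot both sexes with sham and unstimulated controls, and size groups from that variability. Stronger or more frequent stimulation, or prior training confined to each chamber, may help but needs validation after nerve injury.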